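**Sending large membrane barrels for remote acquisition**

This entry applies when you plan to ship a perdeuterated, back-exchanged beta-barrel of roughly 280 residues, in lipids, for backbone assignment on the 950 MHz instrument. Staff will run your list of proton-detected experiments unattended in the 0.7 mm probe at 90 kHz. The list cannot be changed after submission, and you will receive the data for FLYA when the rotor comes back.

Submit eight experiments, consisting of the six standard 3D spectra and one complete linking pair.

1. **List the standard set.** It comprises (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. Alone, these are likely to let FLYA place only about one residue in four with confidence, even when resolution is superb.
2. **Add the pair.** Request (H)N(CO)(CA)NH and (H)N(CA)(CO)NH in 3D, or (H)COCANH and (H)(CO)CACONH in 4D. This step brings the large gain, to about one residue in two.
3. **End the list there unless every residue counts.** More experiments add only about 5–10% of the chain.
4. **Run FLYA ten times, so that agreement can be measured.** Use a custom experiment library, a population of 50, 15,000 iterations, and tolerances of 0.07 ppm for protons and 0.4 ppm for heteronuclei.
5. **Filter out poorly supported results.** Require 80% agreement or better, and stretches of at least two residues, each with two or more assigned backbone atoms.
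6. **Inspect what remains.** Runs can agree on a wrong answer, so trace each stretch through the spectra before using it.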